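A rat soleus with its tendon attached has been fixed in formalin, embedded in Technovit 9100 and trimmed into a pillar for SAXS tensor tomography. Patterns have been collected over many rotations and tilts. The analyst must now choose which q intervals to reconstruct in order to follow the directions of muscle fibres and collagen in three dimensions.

Centre the muscle intervals near 1.4 times native q. A spacing d scatters at q = 2π/d, and this processing leaves roughly 0.7d, so q becomes q/0.7. Native intervals would miss the (1,0) and (1,1) peaks, now around 0.25 and 0.43 nm⁻¹. That factor is thinly supported, so refine it on summed projections.

Collagen peaks require periodic electron density contrast, which mechanical strength cannot guarantee, and they can vanish in this resin. Reconstruct them only if summed meridional profiles show orders at 2πn/D, with D around 64–67 nm. Tendon may be present without them.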